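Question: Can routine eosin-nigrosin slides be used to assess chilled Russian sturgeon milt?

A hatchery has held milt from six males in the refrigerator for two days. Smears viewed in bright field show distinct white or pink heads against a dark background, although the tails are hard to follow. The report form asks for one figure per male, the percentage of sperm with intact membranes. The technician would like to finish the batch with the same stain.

The form asks only for membrane integrity, which is read from the color of the head. Eosin-nigrosin is suitable for that, so continue with it.

Stain choice becomes a problem in Russian sturgeon when cells are measured or judged for shape. Plain eosin and Diff-Quik can swell the heads, and shortening the exposure leaves too little contrast. No dimension or shape enters this report, and a head can be scored without tracing its tail.

1. Gently mix each milt sample so that the portion taken is representative. Keep water out of it, because water activates the sperm and can damage their membranes.
2. Combine a small portion with eosin-nigrosin, using the proportions and contact time in the laboratory's routine procedure for fish sperm. Keep both the same for all males.
3. Spread a thin smear on a clean, labeled slide and air-dry it promptly.
4. Examine it in bright field under oil immersion, moving through the fields in a fixed pattern so that no cell is counted twice. Skip clumps in which individual heads cannot be distinguished.
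5. Score at least 200 sperm. White heads have excluded eosin and count as intact. Pink or red heads have admitted it and count as damaged. Apply one consistent rule to partly colored heads.
6. Calculate the percentage intact as 100 × white heads ÷ all heads scored.
7. Count a duplicate smear. Average the two results if they agree within the laboratory's usual tolerance, and prepare fresh smears if they do not.

Enter each male's percentage on the form, and keep the storage time and number of cells counted in the bench record. The existing slides already separate white heads from pink ones clearly, so they can be scored as they are. Their faint tails give no reason to stain longer or repeat the work.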